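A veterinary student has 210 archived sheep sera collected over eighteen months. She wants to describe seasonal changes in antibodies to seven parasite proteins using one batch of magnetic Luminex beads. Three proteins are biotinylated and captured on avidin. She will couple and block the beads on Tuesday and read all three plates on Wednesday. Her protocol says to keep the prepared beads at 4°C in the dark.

**Question 1. When does refrigerating coupled beads put a comparison at risk?**

The risk arises when a batch serves assays over weeks or months. Less stable antigens, notably biotinylated ones on avidin, can change during storage, raising some signals and lowering others. A single adjustment per plate cannot undo that. Such projects call for single-use aliquots frozen at −80°C straight after preparation.

**Question 2. Which interval matters in her case?**

The relevant interval runs from Tuesday's coupling to Wednesday's reading. The eighteen months describe when the sheep were bled. Every serum meets day-old beads, so bead aging cannot create a seasonal pattern. One day is also far inside the informal one-month limit for refrigeration.

**Question 3. What should she do?**

She should follow her protocol, leaving the beads overnight in storage buffer, cold and dark. On Wednesday she should resuspend and pool the regions, spread the seasons across plates, and include blanks and freshly thawed control serum on each. She can then compare seasons as usual. Freezing would add handling and a validation run without any benefit.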